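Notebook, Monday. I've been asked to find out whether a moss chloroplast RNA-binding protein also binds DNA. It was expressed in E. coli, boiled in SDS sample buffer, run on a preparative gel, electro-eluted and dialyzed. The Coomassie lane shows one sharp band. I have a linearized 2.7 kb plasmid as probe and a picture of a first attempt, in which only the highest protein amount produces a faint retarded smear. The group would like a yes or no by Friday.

The essential step is to put RNase-treated protein beside mock-treated protein on the same shift gel. That sharp band tells me nothing about nucleic acid. Bacterial RNA can survive this whole purification and may be sitting on the surface that DNA needs, so merely repeating the first attempt could give me a reproducible false negative.

To set the treatment, I'll incubate 500 ng portions for half an hour at 37°C with buffer only, DNase I (2 units), or RNases A and T1 (0.5 and 20 units). Whatever disappears from an ethidium-stained 1% agarose gel identifies the contaminant. I'll then treat one share of the stock with the least RNase that clears the RNA, warm another share in buffer, and save some without enzyme for RNA-binding controls. The shares must be the same age, since the RNA can decay in storage. No DNase goes near the binding reactions.

Before adding probe, I need proof that the cleanup worked. The protein should remain in solution after a spin, the RNA should be gone from the gel, and A260/280 should be roughly 0.5–0.7 with digestion products removed. If I get a pellet or stubborn RNA, I'll turn to anion exchange or on-column washes with 4–8 M urea and refolding, although I don't know how either affects DNA binding.

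Each series will span 0.1–0.8 µg protein with 10–15 ng plasmid, incubated for 30 minutes at 37°C and adjusted until it covers the shift. I need plasmid alone and plasmid with RNase at every level carried over, because RNase A can bind DNA. Both shares also run without plasmid, since host DNA survives RNase and may migrate more slowly afterward.

Friday's answer is yes if free probe vanishes as protein rises, the new band is missing from protein-only lanes, and RNase alone does nothing. That would establish binding in vitro, leaving specificity and behavior in chloroplasts open.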